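A mouse hanging under a cage lid can hook its hind paws over the bars and wrap its tail around them. That, I read, is probably why neurologically impaired animals can last as long as healthy ones. What I take from it is that an outcome may persist by other means when the usual means fails.

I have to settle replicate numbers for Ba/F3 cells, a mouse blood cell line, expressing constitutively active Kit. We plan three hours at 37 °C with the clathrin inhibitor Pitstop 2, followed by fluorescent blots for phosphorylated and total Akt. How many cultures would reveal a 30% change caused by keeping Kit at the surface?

This design takes away one mechanism and trusts that the outcome will stop, although a fallback could sustain it. Clathrin uptake is the grip, internalisation is staying aloft, and raft uptake could be the tail. The resemblance is only logical, and Kit's fallback has a cost of its own, since it appears to hasten degradation. More replicates might just give me a precise measure of receptor loss, mislabelled as an effect of location.

In mast cells, clathrin inhibition alone can deplete mutant Kit within three hours instead of retaining it. That isn't found everywhere, and I can only suspect it in Ba/F3, so a pilot comes first. I'll compare vehicle, 50 µM Pitstop 2, 1 µg/mL filipin against rafts, and both together. I'll calculate replicates from the variability of a condition that shows surface Kit and keeps the mature 160 kDa band at its vehicle level.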